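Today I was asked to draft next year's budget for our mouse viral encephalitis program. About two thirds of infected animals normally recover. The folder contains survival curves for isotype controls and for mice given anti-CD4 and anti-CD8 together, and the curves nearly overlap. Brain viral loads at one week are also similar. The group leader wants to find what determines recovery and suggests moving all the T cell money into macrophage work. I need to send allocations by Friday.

I cannot cut that funding on these curves. Losing one subset can be deadlier than losing both, because a partial response may cause damage. Models disagree on this, so ours needs testing.

I will first fund concurrent isotype, anti-CD4, anti-CD8, and combined groups, with daily weights and brain virus at three weeks, since early loads can miss delayed clearance. Detecting a fall to 20% survival takes about 25 mice per group, and a fall to 40% takes 70–80. The money moves only if confidence intervals for all three depletions exclude worthwhile effects on survival, recovery, and clearance.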